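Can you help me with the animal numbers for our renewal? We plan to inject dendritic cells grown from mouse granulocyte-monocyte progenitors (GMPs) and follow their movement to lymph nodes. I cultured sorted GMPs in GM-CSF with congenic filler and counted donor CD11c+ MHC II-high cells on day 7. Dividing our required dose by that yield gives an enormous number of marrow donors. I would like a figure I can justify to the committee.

Low day-7 counts arise because GMPs appear to travel through several precursor stages before becoming MHC II-high. Their dendritic cells peak after the second week, whereas the familiar one-week harvest suits monocyte-dendritic cell progenitors. Your calculation therefore probably overstates the mice needed, and waiting until day 9 would not fix it.

Base the request on a three-week pilot. Seed 500–1,000 GMPs with 50,000 filler cells per well, and refresh half the GM-CSF medium every three to four days. Gently collect replicate wells on days 7, 14, 17 and 21. Multiply live cells by the donor fraction and by the dendritic cell fraction among donor cells, then pick the day with the largest number. Expect roughly days 16–21, though that estimate comes from only one laboratory.

On that day, sort live donor CD11c+ MHC II-high cells, which should be mainly CD32b-positive. Donor mice needed equals total dendritic cells required ÷ (sorted dendritic cells per GMP seeded × GMPs recovered per mouse). Add mice for filler, and schedule the injections for that harvest day.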